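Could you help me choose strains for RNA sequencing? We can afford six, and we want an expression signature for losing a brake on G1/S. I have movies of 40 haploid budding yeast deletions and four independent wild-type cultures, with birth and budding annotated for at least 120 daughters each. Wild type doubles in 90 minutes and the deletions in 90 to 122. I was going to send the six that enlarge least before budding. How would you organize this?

Redo the shortlist using time in G1, or you may pay for a signature of slow growth. At these doubling times, equally sized newborns wait about equally long to bud. Log volume gain is growth rate multiplied by that wait, so your slowest strains lose roughly a quarter of it even with normal control.

1. Drop daughters born in the final 100 minutes, whose long G1 phases would go unseen.
2. For each deletion, make ten equally wide bins where its central 80% of birth sizes overlaps that of wild type.
3. Average the binwise differences in median G1 duration, deletion minus wild type. Rank on this number.
4. Combine binwise rank-sum P values by Fisher's method, starting at a 0.001 cutoff. Score your wild-type cultures against each other to set a minimum effect.
5. Choose negative scorers that also show reduced size-matched gain. Expect real shortenings of around 10 minutes, and confirm each with 300 daughters before sequencing.

This assumes that mutations slow cells much as nutrients do. Check that wild-type curves of duration against birth size overlap on carbon sources spanning 90–122 minutes.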